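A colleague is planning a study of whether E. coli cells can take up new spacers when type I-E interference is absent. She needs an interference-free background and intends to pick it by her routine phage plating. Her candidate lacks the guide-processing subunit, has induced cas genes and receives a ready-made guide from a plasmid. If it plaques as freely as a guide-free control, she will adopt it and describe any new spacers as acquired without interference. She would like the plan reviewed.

The choice of background is the weak step. An E. coli type I-E strain lacking Cas6e, given guides that need no processing, can show no plaque protection and still lower transformation by a target plasmid about tenfold. Her supposedly interference-free cells could therefore be attacking targets throughout the study, which would undo its central claim.

She should first transform the candidate and its parent with three plasmids compatible with the guide plasmid. One is empty, one carries the protospacer with a functional PAM, and one differs from that target by a single protospacer mutation that abolishes targeting. She should induce before preparing competent cells, electroporate 10 ng of each separately, and compare selected colonies per microgram within each strain over at least three repeats. The parent should drop roughly 100-fold. A drop confined to the target demonstrates interference, since the escape version excludes poor competence and insert effects.

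If the candidate shows that drop, she should reject it and adopt a background that shows none beside a working parent.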